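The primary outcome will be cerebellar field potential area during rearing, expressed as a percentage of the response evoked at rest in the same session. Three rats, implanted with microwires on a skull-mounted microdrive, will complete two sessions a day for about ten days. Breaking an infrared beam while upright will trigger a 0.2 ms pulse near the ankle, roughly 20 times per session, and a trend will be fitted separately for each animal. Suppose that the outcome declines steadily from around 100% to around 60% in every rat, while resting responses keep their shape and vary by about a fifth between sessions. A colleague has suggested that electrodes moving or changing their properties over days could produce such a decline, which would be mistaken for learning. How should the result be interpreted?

If this decline were misleading, the cause would have to escape normalisation to rest in the same session. Electrode movement or changing impedance mostly scales both responses together and cancels in the ratio. Movement could matter if it brought in a different population with stronger suppression during rearing, but that would need to happen progressively, in the same direction in all three rats, without changing the resting waveform. Drift within sessions would likewise need to grow steadily over ten days. Neither is likely, and a shared variation of a fifth in response size cannot produce a 40% fall in the ratio.

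What the resting control cannot see is a change specific to rearing. Altered posture might shift the ankle electrodes and weaken the effective stimulus. However, the beam triggers at a consistent height, and the initial value near 100% suggests that standing upright does not itself impair delivery. A progressive postural effect in every rat is therefore improbable, though video or the evoked twitch could check it.

The result should be read as a real, progressively developing suppression of the evoked cerebellar response during rearing, which electrode drift does not plausibly explain. It is consistent with learning as the stimulus becomes predictable. Showing that prediction, rather than general familiarity with the task, is responsible would require a comparison with unpredictable stimulation.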